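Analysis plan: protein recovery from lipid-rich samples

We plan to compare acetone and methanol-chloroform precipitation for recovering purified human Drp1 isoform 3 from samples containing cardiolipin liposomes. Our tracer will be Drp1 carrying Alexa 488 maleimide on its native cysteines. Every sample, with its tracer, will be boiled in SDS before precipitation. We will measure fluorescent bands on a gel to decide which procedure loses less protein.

The tracer is suitable as proposed. This labeling causes trouble when Drp1 must work as an enzyme, since it essentially abolishes the GTPase stimulation that cardiolipin membranes provide. GFP at either end also impairs the protein. Findings vary from lab to lab, so a functional study would have to test its probe alone for binding and stimulation. Here, however, everything is denatured before the comparison begins, and recovery depends on neither property.

1. Prepare one pool of Drp1, liposomes and tracer, with free dye already removed from the tracer stock. Boil the pool in SDS and protect it from light.

2. Divide it into nine equal portions. Assign three to acetone, three to methanol-chloroform and three to serve as unprecipitated input.

3. Carry out the precipitations and dissolve the pellets in SDS sample buffer. Bring all portions, including the inputs, to the same final volume. Use identical drying and dissolving times, because protein left on the tube wall will count as lost.

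4. Load equal volumes on one gel, together with a dilution series of the input. Scan the fluorescence before staining, at settings that leave every band unsaturated.

5. Integrate each full-length Drp1 band and subtract local background. Use the dilution series to confirm that the signals fall within the linear range.

6. Calculate percent recovery as 100 times the precipitated sample's signal divided by the mean input signal. Average the three portions for each procedure.

7. Repeat with fresh pools on two more days. Treat each day as one replicate, and report the paired differences between procedures along with their mean.

We will use the Alexa 488 tracer without activity testing and adopt the procedure with consistently higher recovery, choosing acetone for convenience if there is no clear difference.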